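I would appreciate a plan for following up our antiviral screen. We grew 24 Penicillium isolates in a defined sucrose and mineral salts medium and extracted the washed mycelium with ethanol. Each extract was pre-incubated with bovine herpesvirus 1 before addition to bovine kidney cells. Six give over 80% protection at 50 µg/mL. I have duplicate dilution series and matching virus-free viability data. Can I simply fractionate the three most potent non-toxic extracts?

Yes, that is a sound choice here. Such a ranking can mislead with extracts of green tissue, where traces of the chlorophyll breakdown product pheophorbide A may explain all the protection against an enveloped virus, even after dark incubation. With those samples, you would quantify the pigment and favor extracts that outperform its pure-compound curve. Laboratories have had mixed results with that effect, so you would check it in your own assay.

Your extracts come from fungi grown on sugar and salts. Penicillium makes no chlorophyll and the medium supplies none, so there is no pheophorbide contribution to subtract. Go ahead in the ordinary way.

1. Confirm the six hits in independent runs, since duplicate wells do not capture variation between days. Include untreated cells, virus-only wells, solvent controls and an extraction blank.
2. Express protection as (sample signal − virus-only signal) / (uninfected signal − virus-only signal). Estimate noise from the controls, using roughly ten percentage points until you have a better figure.
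3. Inspect virus-free viability at every dose. Exclude toxic doses, and look into protection above 100%, which can reflect stimulated metabolism.
4. Retain extracts that show a dose-dependent response, exceed 80% protection and stand clearly above zero plus noise.
5. Fit their dose-response curves and take the three with the lowest half-protective concentrations and a comfortable margin below toxicity. Extend the dilutions if several remain at the plateau.
6. Partition those three between ethyl acetate and water, assay both phases, and fractionate whichever retains activity. Keep checking viability as the components become more concentrated.
7. Compare active fractions with adjacent inactive ones by LC-MS. Search the enriched features against known fungal metabolites, then test pure candidates at the concentrations found in the fractions.

The activity may turn out to come from a known compound or several acting together, but measured potency is the right basis for deciding where to begin.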